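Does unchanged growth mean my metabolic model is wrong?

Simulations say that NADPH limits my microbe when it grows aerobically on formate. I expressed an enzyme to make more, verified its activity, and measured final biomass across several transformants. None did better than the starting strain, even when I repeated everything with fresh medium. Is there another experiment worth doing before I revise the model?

Grow the starting strain and transformants side by side, both with and without antioxidant protection. Treating the starting strain is crucial, because you are looking for a gain that needs the enzyme and protection together.

Formate hampers the respiratory chain and promotes reactive oxygen species (ROS). An enlarged NADPH supply can aggravate this until the damage consumes the advantage. Your simulation omits that penalty, and repeating the same cultures cannot expose it.

Try 10 mg/L butylated hydroxytoluene in shake flasks, with solvent controls and three or more independent transformants. Passage them to exhaust stored reserves. Work out the transformant-to-parent biomass ratio in each condition, then divide the protected ratio by the unprotected one. Both that quotient and the protected ratio itself should exceed one, allowing for uncertainty on the log scale. If they do, retain the enzyme and confirm with a different kind of protection.

Evidence is limited and labs disagree, so assay ROS yourself. If treatment fails to lower elevated ROS, you have no verdict. If it lowers them without improving growth, investigate actual enzyme flux, ATP or assimilation.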